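Read hastily, the yeast plates say that catalysis is irrelevant: a potent enzyme and its disabled mutant both stop growth when strongly expressed. But the mutant probably retains a little activity, and with so much protein, a little could be enough.

The receptor case is similar. A plant hormone receptor, redesigned for another chemical, still responds weakly to high doses of its original hormone, probably through leftover affinity. Both times, "disabled" gets mistaken for "absent".

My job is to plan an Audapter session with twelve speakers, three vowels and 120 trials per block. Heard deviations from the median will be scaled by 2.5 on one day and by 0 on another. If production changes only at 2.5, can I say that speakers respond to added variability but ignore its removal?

Gain 0 is my disabled mutant, and surviving deviation is its leftover activity. The likely source is different, namely tracking and filtering error, so I can't cure it by lowering a dose. But I could make the same mistake, and call speakers indifferent to a removal that never happened.

The evidence, from just one implementation, is that 2.5 delivers about what it promises while 0 leaves about half the measured deviation. Success in one direction won't validate the other. I'll record microphone and headphones, extract formants with a separate offline tracker, and report each speaker's ratio of mean heard to mean produced distance from the median. My claim will cover that measured reduction only.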